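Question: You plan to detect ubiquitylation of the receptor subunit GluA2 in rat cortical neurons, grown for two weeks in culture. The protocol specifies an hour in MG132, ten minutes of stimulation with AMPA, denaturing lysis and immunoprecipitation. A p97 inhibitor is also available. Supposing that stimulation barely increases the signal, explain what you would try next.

Model answer: The protocol interrupts breakdown first and demands rapid modification afterwards. Wherever breakdown releases the modifier for another round, an interruption gradually shifts it from the free form into accumulated products. Protecting new products achieves little if few can be made.

In these neurons, ubiquitin may already be committed to undegraded proteins when AMPA is added. Induction would be understated, and GluA2 wrongly judged unresponsive.

Substituting the p97 inhibitor could repeat the failure. Given in advance, either class of drug can suppress UV-induced ubiquitylation in human cells, probably because free ubiquitin runs low. The evidence is inconsistent between laboratories, so its relevance to GluA2 must be tested.

I would first omit inhibitors and sample at 2, 5, 10 and 20 minutes. At the peak, I would compare vehicle, pretreatment, and the unproven option of adding drug with AMPA, each with and without stimulation. Ubiquitin signal would be divided by recovered GluA2 and referred to resting vehicle cells. Weaker induction together with less free ubiquitin after pretreatment would support depletion. I would continue without any inhibitor unless it gave a stronger induced signal than vehicle.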